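When does a negative result only mean "not yet"? I have been reading about mutant mice whose uteri become receptive about a day late. An injected implantation signal fails on the standard day, suggesting that they cannot be rescued, although embryos attach if it is given the next day.

Then there are E. coli mutants that resist sulfonamides but grow slowly under them. Plates inspected at the customary two days suggest no resistance, while a week reveals colonies. In each case, a timetable suited to quick responders writes off the slow ones.

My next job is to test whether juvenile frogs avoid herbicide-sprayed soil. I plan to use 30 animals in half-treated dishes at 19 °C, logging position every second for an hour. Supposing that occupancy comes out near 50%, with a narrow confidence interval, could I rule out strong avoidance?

I would also be judging capacity at one early appointment, when delay and inability look alike. My even split would be the failed injection or the bare plate, and I might call frogs indifferent before they had settled. Toads can look neutral for an hour on products they strongly avoid over a day. In frogs I can only suspect this.

So I could report only that no avoidance was detected in that hour. The interval would put no bound on later behaviour. Unlike the injection, my test needs lengthening and not just postponing, because I want overall occupancy. I will record for 24 hours with infrared overnight, score just every 15 minutes, and plot hourly occupancy, continuing if it is still shifting.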